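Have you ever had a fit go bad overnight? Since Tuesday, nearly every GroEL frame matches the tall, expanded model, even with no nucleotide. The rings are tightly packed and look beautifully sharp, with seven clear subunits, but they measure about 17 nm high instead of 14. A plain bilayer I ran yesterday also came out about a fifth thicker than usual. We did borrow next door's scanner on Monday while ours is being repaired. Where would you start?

I'd start with the borrowed scanner's Z calibration. GroEL and the bilayer are both about 20% too tall, so the software probably still holds your own scanner's sensitivity, pushing the fit towards the expanded model.

1. Compare your Z sensitivity (nm/V) and driver gain with next door's settings, allowing for any difference between amplifiers.
2. Measure a known step of similar height, such as a certified grating, and correct the constant. Check X and Y too, using a grating or annexin V lattice.
3. Rescale copies of everything recorded since the swap by the measured factor, probably about 0.82, and refit. Those data should be recoverable.

If the standard reads correctly, check for changed flattening or import scaling, then imaging force and buffer. Remember to recalibrate when your own scanner returns.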